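A flow cytometrist would expect a high-affinity antibody to find every copy of a receptor. But Siglec-1 clings to sugars on its own cell, which probably compete with or obstruct one such antibody. Removing the sugars brightens the staining, as though the cell had made more receptor.

A malaria researcher might likewise trust a fixed mosquito gut to display its parasites. With one surface antibody, however, paraformaldehyde can make a heavy infection invisible, probably by altering the folded site that it binds. In both fields, signal depends on the condition of a site as well as its abundance.

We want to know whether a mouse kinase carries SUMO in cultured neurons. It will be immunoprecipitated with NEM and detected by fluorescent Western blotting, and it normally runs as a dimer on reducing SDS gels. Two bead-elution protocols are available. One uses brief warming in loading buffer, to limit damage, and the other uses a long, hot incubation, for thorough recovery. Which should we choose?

The choice may decide whether the target is still bound to a neighbour when probed, and an obstructed site reads as an absent one.

| Target | Obstacle | Misreading |
|---|---|---|
| Siglec-1 | Bound sugars | Few receptors |
| Parasite surface | Fixation | No infection |
| SUMO on kinase | Persistent dimer | No modification |

Brief warming thus risks missing real SUMO. Fixation can simply be omitted, but the dimer, like the sugars, is already there and must be actively dealt with.

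Choose the long incubation, because an SDS-resistant oligomer can carry SUMO unseen in a band that a kinase antibody detects. Use reducing 2× SDS loading buffer, and establish the duration by trying 5, 15, 30 and 60 minutes at 95°C. If the protein fragments, go cooler and longer. Adopt the mildest condition that recovers nearly all the dimer as monomer, and probe that sample for both kinase and SUMO, with a briefly warmed portion beside it.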